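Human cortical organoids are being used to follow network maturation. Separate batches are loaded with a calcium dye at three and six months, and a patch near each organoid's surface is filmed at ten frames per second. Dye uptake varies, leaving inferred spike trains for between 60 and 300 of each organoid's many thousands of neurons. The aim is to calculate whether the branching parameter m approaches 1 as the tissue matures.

In a branching process, fluctuations decay as m^k over k frames. If spikes were detected at random, the lagged regression slopes of summed activity would be r_k = b·m^k, with sampling affecting only b. Here, however, the same stained cells are pooled over 100 ms. Sampling can then lower fitted m too, so better staining mimics maturation.

To separate them, fit many random cell subsets of increasing size and find where m levels off, tentatively at 125 or more. Compare draw-averaged m at that single count, chosen blind to age, omitting organoids with fewer cells.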